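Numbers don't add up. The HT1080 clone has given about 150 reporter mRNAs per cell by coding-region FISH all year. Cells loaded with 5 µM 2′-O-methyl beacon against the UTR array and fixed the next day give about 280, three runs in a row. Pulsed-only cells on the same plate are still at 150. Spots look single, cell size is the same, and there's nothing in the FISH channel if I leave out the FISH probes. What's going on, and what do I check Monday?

My best bet is that the beacon is raising the reporter mRNA level, so the extra spots are real. In HT1080 cells, 2′-O-methyl beacons on a long UTR array can raise both RNA and protein by the next day at doses above roughly 1.5 µM. Stabilization is the likely mechanism, though unproven: nuclease-resistant oligos bound along a UTR may block decay factors, and roughly doubling the half-life would give this result. My controls already argue against the pulse, bleed-through and cell size. The runner-up is increased transcription from a stress or innate immune response to that much oligo.

On Monday I'll load sister cells with 0, 0.25, 0.5, 1 and 5 µM beacon, plus 5 µM of a nontargeting beacon with the same chemistry and dye. On Tuesday I'll measure reporter protein and do coding-region FISH and RT-qPCR, putting the amplicon in the coding region so leftover beacon is less likely to interfere. A rise only with the targeting beacon implicates binding, while a rise with both points to a general oligo response, calling for a lower dose or a cleaner prep. If qPCR stays flat, I'll revisit spot calling.

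Meanwhile, my existing images may hold a clue. Brighter or more frequent transcription sites would suggest more synthesis, whereas unchanged sites with extra cytoplasmic spots would favor slower decay. The direct test is to give loaded and pulsed-only cells 5 µg/mL actinomycin D and sample at 0, 2, 4 and 8 hours, normalizing each group to its own starting level.

The fix is to use the lowest dose at which detection plateaus while FISH counts stay near 150, probably 0.4 to 0.8 µM. I'll find that plateau by fixing a parallel set at 5 hours and scoring the fraction of FISH spots with a beacon spot. Imaging 2 to 4 hours after loading should also limit the buildup, although bound transcripts may still be longer lived. If no dose works, I'll try a shorter array or a degradable MS2 system such as MBSV6, with the same FISH check.

For now, 150 remains the baseline for this clone, and I won't use the 5 µM data for abundance or lifetime.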